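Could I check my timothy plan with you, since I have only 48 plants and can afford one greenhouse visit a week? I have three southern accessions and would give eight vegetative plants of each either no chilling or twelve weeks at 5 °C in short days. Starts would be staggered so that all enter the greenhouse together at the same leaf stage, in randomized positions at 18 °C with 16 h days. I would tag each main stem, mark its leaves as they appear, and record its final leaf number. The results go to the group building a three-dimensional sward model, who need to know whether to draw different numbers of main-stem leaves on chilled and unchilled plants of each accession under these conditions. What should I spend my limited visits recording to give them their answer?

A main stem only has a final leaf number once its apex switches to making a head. Southern accessions in 16 h days should generally reach that point with or without chilling, so I expect both treatments to give you finished counts.

Could those counts miss something that matters? They could if you were using them to decide whether an accession responds to cold, because a stem might head earlier while making the same number of leaves. You would then need to measure flowering itself. But the modellers are asking how many main-stem leaves to draw under these conditions, and you are counting exactly that. Similar counts would answer their question whatever happened to heading dates.

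So go ahead as planned. Spend each visit marking new leaves on the tagged stems and updating the running totals, which should rise by only a leaf or two a week. If a stem never heads, report the count it reached and say so. Give the group the means and spread for each accession and treatment, with the uncertainty in each difference. They can use one value where the counts are similar and separate values where they clearly differ.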